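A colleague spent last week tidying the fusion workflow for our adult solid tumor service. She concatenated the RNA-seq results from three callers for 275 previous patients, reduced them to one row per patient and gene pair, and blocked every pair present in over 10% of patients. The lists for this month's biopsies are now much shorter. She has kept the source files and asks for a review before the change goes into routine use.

The table should be rebuilt before release. Collapsing the rows erased which programs made each call, so a stray report now weighs as much as agreement among all three. If the noisiest program often miscalls a real driver pair, that pair is blocked even in a patient who clearly carries it. Shorter lists cannot reveal this loss.

She should restore caller identities and require two callers within a sample, for previous and current biopsies. Frequency then becomes the number of previous patients passing that test divided by 275. The 10% limit can stay if it comfortably exceeds our leading driver's prevalence. She should also compute each program's frequency, discounting its vote where it alone reports a pair often and reviewing whatever support remains. Known pathogenic pairs should pass with two callers and receive manual review with one.

Direct evidence for these revised frequencies is limited. Before approval, she should run diluted controls and confirmed cases, each withheld from the table, with the pathogenic exemption on and then off, and log where any true fusion drops out.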